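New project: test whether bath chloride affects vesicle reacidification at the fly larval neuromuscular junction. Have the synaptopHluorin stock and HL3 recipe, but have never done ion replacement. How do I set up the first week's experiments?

Start with a paired comparison of normal saline, low chloride and washout at the same junction. Standard HL3 contains 20 mM magnesium chloride, so replacing its 70 mM NaCl with sodium gluconate still leaves about 48 mM chloride. I would use HL3.1, with 4 mM magnesium chloride, where that swap takes you from about 86 to 16 mM. Make both fresh at pH 7.2, match osmolality, and match free calcium with an electrode because gluconate binds it. Without an electrode, start with methanesulfonate, which binds much less.

Spend two days getting stable control responses from type Ib boutons on muscle 4 or 6/7 in wandering third instars. Cut the nerves and stimulate through a suction electrode, starting at 20 to 40 Hz for five seconds. Image at 2 Hz through 90 seconds of recovery, at constant temperature. Adding 7 mM glutamate limits contraction.

On days three and four, run the swaps in about six larvae, allowing five to ten minutes per exchange and including sham swaps to measure rundown. Refill the suction electrode with each saline and recheck threshold. Compare decay times and the fraction remaining at 60 seconds, counting larvae as replicates.

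On day five, apply pH 5.5 MES saline with matching chloride just after the train. This quenches surface reporter, so slower decay of the protected signal points to reacidification rather than endocytosis. Confirm any effect with a second substitute the following week.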